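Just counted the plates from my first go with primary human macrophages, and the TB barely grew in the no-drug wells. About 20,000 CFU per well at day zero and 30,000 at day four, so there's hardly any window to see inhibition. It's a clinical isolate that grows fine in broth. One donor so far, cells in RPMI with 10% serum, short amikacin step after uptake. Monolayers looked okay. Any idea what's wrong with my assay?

My first suspect is the amikacin step, although your assay may simply be too short for primary macrophages, which often restrict TB more than cell lines do. I would consider these causes in order:

1. Amikacin may be suppressing intracellular growth. It enters macrophages by pinocytosis, and its effect can outlast a short pulse. Replace it with three gentle, warm washes, and check that no streptomycin was present during differentiation or infection.
2. The isolate may have a long intracellular lag. Extend the assay to day seven, feeding around day three or four, and infect with a well-dispersed, mid-log culture at an MOI of about 0.5 to 1 so the monolayer lasts.
3. This donor's cells may be restrictive. Try two or three more donors with the same serum lot and differentiation protocol. About 50 ng/mL M-CSF for six or seven days, without interferon gamma, is a reasonable starting point.
4. You may be undercounting. Heavily infected cells can detach from a healthy-looking monolayer, and clumps plate as single colonies. Plate the supernatant too, including any removed at feeding, and mix thoroughly after lysis in 0.1% Triton X-100. Dilute in buffer containing 0.05% Tween 80.

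To separate these in one experiment, infect the same donor's cells with your isolate or H37Rv, each with and without amikacin. Plate triplicate wells on days zero, four and seven, and include a second donor if you can. Growth only without amikacin implicates that step, while a late rise indicates lag. If only H37Rv grows, suspect the isolate, and if neither does, suspect the cells or culture conditions. Check the washed-only wells for extracellular cords, which can give a misleading increase.

Aim for roughly fivefold to tenfold growth. If you cannot get that, compare inhibition in THP-1 cells and use primary cells for confirmation. Include a rifampicin control at about 1 µg/mL, because even a flat baseline of 20,000 CFU leaves room to measure killing.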